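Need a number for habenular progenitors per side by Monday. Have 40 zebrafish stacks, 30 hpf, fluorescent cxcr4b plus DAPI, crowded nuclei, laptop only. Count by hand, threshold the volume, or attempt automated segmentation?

Count by hand, but outline the pineal in DAPI first. Its projection neurons express cxcr4b in two patches beside the midline that are easily mistaken for habenulae. At 30 hpf the true habenular signal flanking the pineal may be only a few cells, mostly on the left, so zeros are plausible. At five to ten minutes each, 80 sides is one or two working days. Tuning and checking segmentation of crowded nuclei could easily take longer.

Blind the filenames and use Fiji's Cell Counter, with separate markers for left and right. Step through the slices rather than projecting, and mark each nucleus once, at its widest. Set your rule on three stacks first, for example cxcr4b signal around at least half the nucleus, and keep the display settings consistent. Exclude the parapineal, which also expresses cxcr4b and can inflate the left count. Save the markers and recount five stacks to check your repeatability.

If those first stacks take too long, threshold cxcr4b within an outlined habenular region, using one rule throughout. That gives a quick comparison between groups, but it is a volume unless you calibrate it against hand counts from eight to ten embryos. Cellpose on tightly cropped stacks is worth trying later if hundreds more are coming, with your saved markers to validate it.

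On Monday, give the mean and standard deviation for each side, with embryos as your n. Call them cxcr4b-positive habenular cells, since the marker includes newborn neurons too. If you can't separate them from the pineal, call them epithalamic and repeat at about 36 hpf, when habenular expression is robust.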